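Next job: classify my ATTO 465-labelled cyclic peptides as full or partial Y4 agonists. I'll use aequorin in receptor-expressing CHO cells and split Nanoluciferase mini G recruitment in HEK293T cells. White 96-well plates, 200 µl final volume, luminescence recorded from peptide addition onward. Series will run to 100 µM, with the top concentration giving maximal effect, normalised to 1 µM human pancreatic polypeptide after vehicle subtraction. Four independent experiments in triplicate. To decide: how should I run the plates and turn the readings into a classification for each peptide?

Let's follow the light out of the well. Aequorin and Nanoluciferase emit around 460 to 470 nm, where ATTO 465 absorbs strongly. With a peak extinction coefficient of roughly 75,000 per molar per centimetre and a depth near 0.6 cm, we get an absorbance of about 4.5 at 100 µM, 0.45 at 10 µM and 0.045 at 1 µM. Reflections in white wells lengthen the path further.

So we lose much of the light precisely where we measure maximal effect, while our unlabelled reference loses none. Vehicle subtraction cannot fix that. Full agonists would look partial or give bell-shaped curves, and both assays would agree because they share the artefact.

We should therefore run matched attenuation wells at every concentration, using the same plates, volume and cell arrangement. We can add free dye to cells maximally stimulated with pancreatic polypeptide, and confirm with the labelled peptides against receptor-independent signals, such as detergent-triggered aequorin and constitutive Nanoluciferase. We divide raw readings by the fraction transmitted, then subtract vehicle, normalise and fit. Where most light is lost, we exclude the points. We call a peptide full if its corrected plateau matches the reference and partial if it clearly plateaus lower, separately for each assay. Without a usable plateau, we need an unlabelled analogue or a red-shifted readout before classifying it.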